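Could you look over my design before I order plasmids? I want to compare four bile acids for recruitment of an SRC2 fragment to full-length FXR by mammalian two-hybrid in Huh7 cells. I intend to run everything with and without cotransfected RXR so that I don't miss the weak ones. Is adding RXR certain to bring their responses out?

No, but yours is the right design for finding out. With the FXR ligand-binding domain in HeLa cells, added RXR reveals PGC-1α recruitment by obeticholic acid and SRC1 peptide recruitment by weaker bile acids. You are changing the cells, the coactivator and the receptor construct, so the requirement may not carry over.

Start with one 96-well pilot. Give each well 5 ng of each hybrid plasmid and 50 ng pG5luc. For the RXR wells, use a construct carrying neither Gal4 nor VP16. Try 5 ng, a guess taken from transactivation assays, and titrate to the lowest amount that works. Even out total DNA with empty vector.

Treat both sets with vehicle, obeticholic acid and chenodeoxycholic acid. Include empty VP16 with RXR to see whether a response needs FXR, and inspect the baselines along with the fold changes.

If the two sets respond alike, drop the extra plasmid. If an FXR-dependent response shows up only with RXR, use one fixed dose for all four bile acids and report recruitment in the presence of RXR.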